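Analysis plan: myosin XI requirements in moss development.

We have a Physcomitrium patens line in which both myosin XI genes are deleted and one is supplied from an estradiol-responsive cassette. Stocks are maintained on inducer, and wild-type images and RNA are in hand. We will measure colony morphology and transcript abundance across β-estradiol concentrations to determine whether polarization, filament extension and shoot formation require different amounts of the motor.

A conventional tenfold series could miss the order, because rescue may finish below 1 nM, with states only twofold apart. We will therefore use 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, recentring as needed because this range derives from one construct. Some lines need far more, so a 1 µM plate will precede any claim of plateau or failure. If it adds expression or rescue, we will titrate from 1 nM to 1 µM. Phenotypes will define thresholds, since RT-qPCR may not resolve low doses and expression may plateau below both native genes combined.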